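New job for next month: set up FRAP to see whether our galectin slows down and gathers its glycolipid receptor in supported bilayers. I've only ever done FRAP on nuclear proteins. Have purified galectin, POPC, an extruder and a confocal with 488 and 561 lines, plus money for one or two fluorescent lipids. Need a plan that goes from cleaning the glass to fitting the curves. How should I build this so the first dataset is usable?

Buy a green, chain-labelled version of your glycolipid, leaving the sugars free to bind, and rhodamine-PE as a bystander control. Start with POPC containing 0.5 and 0.1 mol% respectively. Dry under vacuum, hydrate at 1 mg/mL in HEPES saline and extrude 21 times through 50 or 100 nm pores.

Sonicate coverslips in 2% Hellmanex, rinse exhaustively and plasma clean just before use, or etch in 1 M NaOH and rinse. Add vesicles at 0.2 mg/mL with 2 mM calcium for 30 minutes, then wash, never letting air touch the bilayer.

Lipids recover quickly, so bleach a spot of 3 to 5 µm radius in under a tenth of the recovery half-time. Collect ten prebleach frames, then several per second for a minute. Subtract background, normalise to a distant region and fit the Soumpasis model. Proceed only if diffusion is roughly 1 to 4 µm²/s with over 90% recovery. Poor recovery usually means unfused vesicles, so reclean the glass.

Titrate galectin from 0.1 to 10 µM, imaging for patches before bleaching five spots on each of three bilayers. Specific gathering should affect the receptor more than the bystander and reverse with 50 mM lactose. If nothing happens, add unlabelled receptor to 2 to 5 mol%, since crosslinking depends on density.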